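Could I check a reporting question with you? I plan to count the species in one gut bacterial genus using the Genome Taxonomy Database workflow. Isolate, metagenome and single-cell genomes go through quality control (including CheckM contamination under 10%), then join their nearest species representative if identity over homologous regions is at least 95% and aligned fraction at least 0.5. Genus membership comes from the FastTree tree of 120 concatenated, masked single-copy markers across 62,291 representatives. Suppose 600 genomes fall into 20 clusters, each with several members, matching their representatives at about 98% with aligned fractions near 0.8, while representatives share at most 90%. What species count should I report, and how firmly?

Report 20 species, and report it firmly under the GTDB definition. Members sit at about 98% identity and representatives at 90% or less, so both are well clear of the 95% boundary, and aligned fractions of 0.8 comfortably exceed 0.5.

Could foreign sequence, at up to 10%, have manufactured a cluster? Identity is calculated only over regions that align, so unrelated contigs mostly lower the aligned fraction a little. Contamination from a close relative would align, but a tenth of the sequence at 90% identity would pull 98% down to only about 97%. That can't split or merge these groups. A stray marker could nudge a branch, but it is unlikely to outweigh the rest of 120 markers and move a representative into another genus. Each cluster also has several members, so none rests on one odd assembly.

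I would write that the 600 genomes represent 20 species-level clusters, giving the thresholds and GTDB release. That is the count among the genomes sampled.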